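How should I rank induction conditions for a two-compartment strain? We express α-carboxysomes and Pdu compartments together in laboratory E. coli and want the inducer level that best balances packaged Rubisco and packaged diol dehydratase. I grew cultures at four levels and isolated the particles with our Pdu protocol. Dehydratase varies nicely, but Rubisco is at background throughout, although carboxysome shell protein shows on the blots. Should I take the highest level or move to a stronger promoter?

Split a fresh culture from each condition before lysis, and purify one half for carboxysomes and the other for Pdu compartments. Your flat Rubisco readings may simply reflect the isolation: a Pdu preparation can miss Rubisco-containing particles altogether. The shell band is no reassurance, because shell proteins cross between compartments far more than cargo does.

Keep your Pdu protocol as it is. For the other half, follow the standard carboxysome protocol, including sonication, the 47,000 × g pellet and the 10–50% sucrose gradient. Resist combining them to save tubes, as the reason they select different particles is unknown.

Measure both activities in all eight preparations, and check shell blots and particle integrity. Then compare Rubisco across the carboxysome preparations and dehydratase across the Pdu ones to choose your level. Co-expression can lower both, and dehydratase per milligram may be around half its single-operon value.

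Selectivity still needs verifying in E. coli, so process single-operon strains both ways. If Rubisco remains absent, test the lysate and waste fractions before touching the promoter.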